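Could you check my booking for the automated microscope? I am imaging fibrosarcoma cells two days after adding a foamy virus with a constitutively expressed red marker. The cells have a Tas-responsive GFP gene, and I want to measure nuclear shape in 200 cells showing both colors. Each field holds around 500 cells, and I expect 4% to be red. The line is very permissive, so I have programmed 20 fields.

Most people would start as you have, counting on half the red cells being green. Expect nearer a tenth, since a constitutive marker also labels silent or defective genomes that supply no Tas.

Divide your target by the product of cells per field, red fraction and active share: 200/(500 × 0.04 × 0.1) gives 100 fields. Evidence for that tenth is narrow, so scan a pilot well and recalculate. Linking the marker to Tas would raise the overlap, but only by making inactive infections invisible, so it would save you no fields.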